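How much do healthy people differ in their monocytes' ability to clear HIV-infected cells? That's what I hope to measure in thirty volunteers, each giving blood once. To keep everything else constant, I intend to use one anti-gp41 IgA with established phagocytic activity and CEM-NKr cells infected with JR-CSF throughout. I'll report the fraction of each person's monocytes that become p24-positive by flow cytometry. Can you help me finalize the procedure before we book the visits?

Choose your targets before using any volunteer's blood. An active IgA can produce no detectable monocyte uptake with infected CEM-NKr cells, yet a clear signal with infected primary CD4+ T cells. Your donors could all look like poor responders. Laboratories don't all get the same answer, so run the following on both targets with one spare batch of monocytes.

1. Stimulate primary CD4+ T cells for 48 hours with phytohemagglutinin. Give three million of them a two-hour exposure to JR-CSF (240 ng p24), and culture for three to four days, until 10–40% are p24-positive. Time your CEM-NKr infection to match. Good infection of the line does not by itself show that the assay will work.
2. Dispense 30,000 targets per well. Add your IgA over 0.05–1 µg/mL, an irrelevant IgA at matching doses, or medium, and hold at 37°C for 30 minutes.
3. Meanwhile, load the monocytes with CellTracker Deep Red (0.1 µM, 20 minutes, 37°C) and wash.
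4. Coculture 90,000 monocytes with each well of targets for three hours at 37°C. Reading before about two hours would miss specific uptake.
5. Wash and apply anti-CD3 to reveal externally bound targets. Only then fix with 4% paraformaldehyde, permeabilize and add anti-p24.
6. Place the p24 threshold using the medium wells. Your score is the percentage of labeled monocytes above it with active IgA, less the percentage with irrelevant IgA.

You can keep CEM-NKr if it scores clearly above background. If only the primary cells do, adopt them, and do the same if you have to skip the pilot. Failure of both means you should check IgA binding and CD89 on the monocytes.

With primary targets, freeze enough CD4+ T cells from one donor to supply the whole project, which preserves the consistency you wanted. Then book the visits, and score each volunteer against their own irrelevant-IgA wells.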